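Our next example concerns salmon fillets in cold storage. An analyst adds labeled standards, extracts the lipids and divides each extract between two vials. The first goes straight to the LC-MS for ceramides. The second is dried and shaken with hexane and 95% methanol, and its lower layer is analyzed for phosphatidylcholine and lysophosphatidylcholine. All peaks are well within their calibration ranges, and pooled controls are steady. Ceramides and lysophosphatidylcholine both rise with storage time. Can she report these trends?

Water in the methanol drives ceramides toward hexane, while phospholipids remain in the lower layer. That matters whenever ceramides are measured after such a cleanup. With two volumes of hexane, 5% water leaves less than half the ceramide signal that anhydrous methanol would, which is why one would normally drop to about 2% water for that purpose.

Now follow the vials in this example. The ceramide values come from the first one, which went directly to the instrument and never met the hexane wash. There was no partition in which to lose them. The second vial supplied only phosphatidylcholine and lysophosphatidylcholine, and both of those favor methanol at 5% water. Whatever ceramide left with the fat in that vial has no bearing on her numbers.

She should therefore handle the data in the ordinary way. She quantifies each lipid against its labeled standard, normalizes to fillet mass, and reports the changes over storage time with their uncertainty across replicate fillets. She needs neither a different solvent nor an extra correction.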